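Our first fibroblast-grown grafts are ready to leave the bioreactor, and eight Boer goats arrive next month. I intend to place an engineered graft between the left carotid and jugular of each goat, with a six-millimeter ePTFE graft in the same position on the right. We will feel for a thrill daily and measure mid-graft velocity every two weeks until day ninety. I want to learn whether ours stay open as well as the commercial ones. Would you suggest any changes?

Give each goat only one graft, and keep its other jugular out of the operation. Both of your materials can cause venous stenosis, and with both sides affected, the brain can swell enough to require euthanasia around the end of the first month. A thrill and a good mid-graft velocity can persist throughout.

Randomize four goats to each material, split evenly between sides. You will learn whether your graft is feasible, but showing comparable patency will take more animals.

Scan weekly, extending the examination to both jugulars. Should both be narrowing, get your veterinarian involved promptly and shorten the interval, because the brain is at stake. Tell the caretakers to summon emergency help for a swollen head, dullness, head pressing, staggering, blindness or seizures.

At explant, look for neointima in the venous anastomosis and outflow before diagnosing thrombosis. Collect the brain from any early casualty, and include that goat when calculating patency.

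This advice is precautionary, since the evidence is slight and other groups' outcomes vary. Test it against your own vein measurements as the first goats pass week four.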